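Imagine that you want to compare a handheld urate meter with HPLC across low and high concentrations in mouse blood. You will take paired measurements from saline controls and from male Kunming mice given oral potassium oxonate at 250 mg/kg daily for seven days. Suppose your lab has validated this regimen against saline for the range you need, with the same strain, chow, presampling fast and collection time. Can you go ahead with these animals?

You can. There is a case in which oral oxonate lets you down, and it is worth remembering. Give it alone to ICR mice on standard chow, at 1.5 g/kg twice a day for up to three days, and plasma urate is not measurably higher four hours afterward. Added inosine is one way to obtain a modest increase there.

Now look at our example. The regimen has been validated in your own lab, in these mice, at your collection time. Seven days of this treatment does raise serum urate in male Kunming mice. Why the two cases differ is unsettled, but your meter comparison doesn't depend on the answer, and inosine would add nothing you need.

Different labs do get different results with oxonate, so confirm the separation from saline in this batch's HPLC values. Check the kidneys too, because injury accompanies this regimen. Then plot the difference between the two methods against their mean, as you would in any agreement study. Keep the inhibitor alone and collect your pairs.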